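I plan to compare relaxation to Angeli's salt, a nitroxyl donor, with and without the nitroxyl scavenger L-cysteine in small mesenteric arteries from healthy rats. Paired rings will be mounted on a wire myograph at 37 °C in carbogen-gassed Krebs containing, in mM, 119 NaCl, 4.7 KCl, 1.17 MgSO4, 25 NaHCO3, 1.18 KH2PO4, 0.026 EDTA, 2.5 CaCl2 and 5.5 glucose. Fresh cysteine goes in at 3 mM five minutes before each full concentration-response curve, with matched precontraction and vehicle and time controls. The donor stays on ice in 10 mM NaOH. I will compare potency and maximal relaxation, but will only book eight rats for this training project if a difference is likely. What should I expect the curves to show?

Can 3 mM cysteine intercept enough nitroxyl to move the curve? Angeli's salt decomposes with a half-life of two to three minutes at 37 °C, and nitroxyl reacts with thiols at around a million per molar per second or faster. That gives it a lifetime below a millisecond, with cysteine in large excess over micromolar donor. Some will be released close enough to the muscle to act, but even if a tenth of the effective dose survived, the curve would move tenfold to the right.

Could the donor also supply nitric oxide, which cysteine would spare or even potentiate? Trace copper in buffer salts oxidises nitroxyl to nitric oxide, and because it acts catalytically, a little could obscure the difference. However, this Krebs contains 26 micromolar EDTA. Does the calcium tie it up? Mostly, but EDTA binds copper about a hundred million times more tightly, easily outweighing calcium's concentration advantage. That route is already suppressed, as is copper-catalysed loss of the freshly added cysteine.

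What about the nitrite released alongside nitroxyl? It is a much weaker dilator in oxygenated buffer at pH 7.4, so it should contribute only at the highest doses, leaving the control midpoint alone. Small additions of sodium hydroxide are buffered by the bicarbonate and covered by the vehicle control.

Are eight animals enough? Eight pairs give about 80% power for a difference of 1.2 standard deviations. If paired differences in log potency had a fairly generous standard deviation of 0.4, a threefold shift would be detectable, and I expect more than that. Matched precontraction and time controls keep the comparison fair.

I expect concentration-dependent, near-complete relaxation in control rings and a clear rightward shift with cysteine, plausibly around tenfold. Relaxation at the top dose may be preserved or somewhat reduced, depending on whether the shifted curve reaches its plateau. I am confident of the direction, though less sure of the size. Book the eight rats and go ahead as planned.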